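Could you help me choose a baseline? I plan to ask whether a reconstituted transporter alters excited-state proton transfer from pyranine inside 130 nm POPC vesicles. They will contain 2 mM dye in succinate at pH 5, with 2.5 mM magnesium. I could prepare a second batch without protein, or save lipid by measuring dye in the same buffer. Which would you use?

Your two references differ in whether the probe has a large surface nearby. Materials regarded as mere packaging offer countless weak contacts, which together can hold a dissolved molecule. Cotton used to collect salmon mucus, for example, lowers the antibody reading, probably by retaining the protein.

For you the packaging is POPC, present at over 100 mM relative to the lumen. Even without protein, enclosed pyranine transfers its proton at roughly 5 ns⁻¹, compared with 9 in solution. Membrane association is the likely reason, though unproven. Against free dye, a transporter that did nothing would seem to halve the rate.

Make the protein-free batch, with identical loading, buffer and pH. Gel-filter both preparations shortly before measuring, as dye left outside makes the decay look bulk-like. Let each fit float from 5 ns⁻¹, and check for leakage or incomplete filtration if you get 9. Should the batches agree, the transporter could still affect protons at the membrane surface. Trapped dye can miss that, so test it with a lipid-tethered derivative.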